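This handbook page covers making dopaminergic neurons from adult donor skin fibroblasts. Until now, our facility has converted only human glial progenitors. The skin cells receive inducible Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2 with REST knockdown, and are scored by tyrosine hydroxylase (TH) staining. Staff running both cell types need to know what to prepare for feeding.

1. Prepare separate media, because the starting cell determines which additives help.
2. Give fibroblasts 1:1 DMEM/F12:Neurobasal with N2, CHIR99021, SB431542, LDN193189 and Noggin. They convert poorly without chemical help.
3. Give glial progenitors B27/Neurobasal without those four inhibitors or valproate. Expect about an order of magnitude higher TH efficiency than in fully supplemented NDiff227.
4. Maintain doxycycline and growth factors in both to sustain induction and survival.
5. Verify each new line by day-14 TH counts, since these recipes have little replication and general neuronal stains can hide differences.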